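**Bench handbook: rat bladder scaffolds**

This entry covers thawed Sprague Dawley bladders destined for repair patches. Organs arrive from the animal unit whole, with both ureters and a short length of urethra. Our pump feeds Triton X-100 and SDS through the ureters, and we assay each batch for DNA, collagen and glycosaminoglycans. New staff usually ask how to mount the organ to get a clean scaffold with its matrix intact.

1. **Cut off the apex before pumping.** Relying on the urethra makes the bladder fill, which leaves two to three times more DNA, thins the wall and strips much of its collagen and glycosaminoglycan.
2. Feed both ureters through 26-gauge needles with the pump at 3 ml/min, so that fresh detergent sweeps the lumen and exits the cut.
3. Clear or widen the opening if fluid gathers, because distension does not help remove cells.
4. Compare your first batch with native tissue, because this practice rests on limited evidence.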